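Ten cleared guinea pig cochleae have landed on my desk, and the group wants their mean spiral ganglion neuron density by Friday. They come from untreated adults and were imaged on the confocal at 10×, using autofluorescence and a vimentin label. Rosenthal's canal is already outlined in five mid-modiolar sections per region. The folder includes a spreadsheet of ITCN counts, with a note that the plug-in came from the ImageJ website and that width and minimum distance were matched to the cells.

Averaging the spreadsheet is tempting, but good size settings do not guarantee good counts. The download source matters more here. Of the two ITCN versions, that one reportedly lacks a threshold box and works at 0.0, probably accepting faint intensity peaks as cells. I should expect roughly 60% more neurons than I would count by eye.

If the box is indeed missing, I will install the UC Santa Barbara version and rerun the saved outlines at 0.1. Failing that, I will multiply the old counts by 0.63, so that 300 detections become about 190 neurons. Anything rerun at 0.1 gets no such multiplier.

Density is then 10,000 × count / area in µm². Around 20 would be ordinary, whereas a mean above 30 would send me back to the threshold.

The multiplier is thinly supported and unreliable for individual sections. I need blind hand counts of matching areas from each turn, so that I can use our own ratio of manual to automated totals. My summary will state the source, threshold and any scaling.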